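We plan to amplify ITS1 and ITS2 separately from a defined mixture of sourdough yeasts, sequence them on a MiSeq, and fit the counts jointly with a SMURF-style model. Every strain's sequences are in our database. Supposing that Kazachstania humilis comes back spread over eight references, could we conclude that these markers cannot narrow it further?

Missing references are the usual worry with fungi, but your database covers every strain. My concern is that two reactions are being made to share one abundance. Impose a false equality and the remaining estimates bend to accommodate it. In plant extraction, assuming that all solvent conditions reach the same final yield makes a low ceiling look like mere slowness.

Your counterpart to that shared yield is each reference's equal contribution to both spacers. Excess ITS2 reads could be explained by adding references expected to amplify only there, while read errors draw in near matches. You would blame the markers for ambiguity that the fit created.

In bacterial 16S work, fitting counts jointly leaves a sizeable minority of species less resolved than their better region does. For yeasts this is a suspicion, so test it before concluding anything. Reconstruct the whole mixture from ITS1, ITS2 and both, with settings unchanged. Each time, collect all K. humilis groups, divide their frequencies equally among members, and rescale to proportions p summing to one. Compare exp(−Σ p ln p), the effective candidate count. A lower value from either spacer gives you a narrower provisional list to check against your known strain.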